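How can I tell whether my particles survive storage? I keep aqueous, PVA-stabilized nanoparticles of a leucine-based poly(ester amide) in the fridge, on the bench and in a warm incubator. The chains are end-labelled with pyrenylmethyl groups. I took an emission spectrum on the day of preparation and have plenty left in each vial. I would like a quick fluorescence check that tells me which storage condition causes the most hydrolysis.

Watch for an increase in R, the emission at 387 nm divided by that at 376 nm, with excitation at 339 nm. The usual reasoning says that R should drop as pyrene escapes an oily core. However, intact particles of this family already look much like water to the label, at around 0.61, and hydrolysis takes them up to roughly 0.67–0.69. Waiting for a drop would let spoiled samples pass.

Only a few polymers support this pattern, so test yours first. Measure fresh particles, add NaOH to 2 mM, check that nothing shifts immediately, and read again after 24 hours at 37 °C.

Then sample each vial repeatedly, bringing all aliquots to the same measuring temperature, and subtract the fresh value. A rise exceeding three replicate standard deviations is a sensible warning level, though it is unvalidated.

Keep the whole history. R can crest while particles remain and then partly retreat, as happens with protease, so a later low value does not clear a vial. If your curves peak, the earliest peak indicates the fastest breakdown. Do not translate R into percent hydrolysed, and verify cleavage by mass spectrometry.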